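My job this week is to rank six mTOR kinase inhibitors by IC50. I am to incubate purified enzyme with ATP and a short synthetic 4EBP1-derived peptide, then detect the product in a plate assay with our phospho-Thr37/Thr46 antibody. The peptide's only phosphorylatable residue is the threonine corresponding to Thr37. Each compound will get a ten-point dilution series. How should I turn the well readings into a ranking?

Most people would fit antibody signal against dose, and here that is right. This antibody becomes ambiguous when singly and doubly phosphorylated forms coexist, as in gastric carcinoma cells, where high-dose rapamycin raises the first and lowers the second. My peptide accepts just one phosphate, so there is one product, and less signal means less of it.

I will subtract the no-enzyme blank, express each reading as a percentage of vehicle, fit four-parameter logistic curves and rank the six compounds from lowest IC50 to highest.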